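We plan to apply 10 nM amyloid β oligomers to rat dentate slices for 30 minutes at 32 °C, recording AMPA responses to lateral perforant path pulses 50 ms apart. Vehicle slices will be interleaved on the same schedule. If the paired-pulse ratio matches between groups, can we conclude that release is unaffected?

Slice rundown is the usual worry, but your interleaved vehicles cover that. Consider instead that you're judging a sender through a receiver, with both exposed to the treatment. Changes at the two ends can cancel.

Your receivers are AMPA receptors. If the first pulse normally desensitizes some, and oligomers desensitize them beforehand, the ratio is pushed upward, hiding the fall that extra release would cause. You'd call altered terminals normal. This explanation from CA1 is unreplicated, and labs disagree on whether desensitization normally lowers the ratio, so in dentate it's a suspicion to check.

Report that an unchanged ratio does not exclude altered release, which can rise at low oligomer doses and fall at higher ones. Then measure release by FM1-43 unloading or pHluorin imaging, which bypass the receptors. For support, block desensitization with 100 µM cyclothiazide in both groups, keeping time-matched slices without it to measure its own effect. If the methods disagree, favour the imaging.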